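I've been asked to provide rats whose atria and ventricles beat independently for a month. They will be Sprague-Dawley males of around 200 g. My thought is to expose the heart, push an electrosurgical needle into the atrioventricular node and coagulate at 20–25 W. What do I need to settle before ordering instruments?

The electrode matters most. In these rats, a needle buried at that power often sticks and causes fatal bleeding. I don't need penetration: a polished, blunt 0.8 mm tip resting on the surface over the node, clear of the aorta, leaves most blocked at four weeks. Labs differ, and some manage well with needles, so I need my own figures. I'll order the blunt tip and request a small pilot, counting bleeding deaths and four-week block among all operated rats. If both look good, I'll adopt it.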